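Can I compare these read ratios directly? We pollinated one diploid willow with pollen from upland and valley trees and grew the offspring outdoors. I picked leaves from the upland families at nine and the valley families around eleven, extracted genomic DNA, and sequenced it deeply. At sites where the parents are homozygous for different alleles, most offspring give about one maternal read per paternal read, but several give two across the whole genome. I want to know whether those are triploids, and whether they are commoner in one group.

Yes, compare the ratios directly. Picking one group after another matters when the reads come from RNA, because two alleles can respond differently to light, temperature or the clock, confounding group with collection time. You sequenced genomic DNA, and inherited allele dosage does not change between nine and eleven. You need neither a new harvest nor an order term.

Apply your usual depth and mapping filters, then calculate maternal/(maternal + paternal) reads. Diploids should centre on one half, and triploids with two maternal sets on two thirds. Confirm candidates by flow cytometry and compare frequencies, allowing for family.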